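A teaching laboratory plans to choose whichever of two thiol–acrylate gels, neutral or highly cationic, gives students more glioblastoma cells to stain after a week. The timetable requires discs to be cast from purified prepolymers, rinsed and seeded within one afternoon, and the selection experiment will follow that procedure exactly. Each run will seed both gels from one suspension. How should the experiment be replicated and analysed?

Variation between cell passages is the obvious concern, but sharing a suspension balances it within each run. Less obviously, the materials are used almost as soon as they are formed, so their ranking may reflect tolerance of manufacturing residues. Rinsed neutral gels can indeed perform poorly, probably because of leachables whose effect high charge conceals. A claim that cells require charge would call for comparison with gels dialyzed for several days.

Here, however, the question is which gel works better when made and seeded in an afternoon. Any suppression will also occur in class, and so belongs in the measurement. A recovery after days of dialysis could not change the choice.

Keep the rinse. Begin with three independent runs, each with a fresh casting and culture, average the discs of each formulation within a run, and compare day 7 live densities as pairs. Choose the better gel and report the result for gels as prepared.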